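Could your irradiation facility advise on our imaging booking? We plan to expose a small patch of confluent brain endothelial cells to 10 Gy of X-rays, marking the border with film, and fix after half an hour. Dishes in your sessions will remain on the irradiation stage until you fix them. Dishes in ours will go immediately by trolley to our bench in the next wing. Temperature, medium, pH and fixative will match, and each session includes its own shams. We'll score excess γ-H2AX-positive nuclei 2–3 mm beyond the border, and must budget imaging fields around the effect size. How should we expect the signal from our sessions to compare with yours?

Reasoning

What would make a nucleus positive 2–3 mm outside the field? Some scattered dose may reach it, and that should be equal in both sessions. Any further excess needs a signal from the irradiated cells to arrive within half an hour.

Could repair time or culture conditions separate the sessions? The fixation time, temperature, medium and pH match, so I set those aside. The film marks the border in both.

How does the signal cover that distance? Confluent endothelial cells can communicate through gap junctions and through released messengers such as ATP. A small molecule diffuses only about a millimetre or so in that time. Reaching the scoring zone probably involves cells passing the signal on, helped by local concentrations just above the monolayer.

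Does that layer of medium survive a trolley ride? I doubt it. On the stage, released messengers can build up near the patch. On a trolley, the medium sloshes just as they are being released. Could mixing deliver more to distant cells? It could, but the source is a small patch and the whole dish dilutes it. Falling below an effective concentration seems likelier. Gap junction signalling would continue, so some response may remain.

Would the shams catch this? They would reveal any background caused by movement. But they have no radiation-induced gradient to lose, so they could look perfectly normal while the effect disappeared.

I expect a smaller excess in your transported dishes than in the stationary facility dishes, possibly close to sham levels. I am moderately sure of that direction and cannot give a trustworthy ratio. I would leave your dishes on the stage for the half hour and fix them there. Only then would I use the facility's effect size to budget imaging fields.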